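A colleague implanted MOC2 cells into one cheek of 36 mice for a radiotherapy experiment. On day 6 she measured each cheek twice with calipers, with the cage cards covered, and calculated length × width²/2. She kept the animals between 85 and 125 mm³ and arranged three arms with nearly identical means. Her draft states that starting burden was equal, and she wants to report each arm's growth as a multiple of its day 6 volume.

The claim of equal burden is unsupported. At this stage, calipers largely measure the normal cheek surrounding the tumor, so her window may have admitted mice with almost no disease. Covering cards and measuring twice cannot remove that tissue from the reading.

The growth multiples should go too. Calipers tend to overstate small cheek tumors and understate large ones, which can shrink a ratio severalfold. She should compare later absolute volumes, hide earlier values from the measurer, and disclose how animals were selected and assigned. The bias is too thinly characterized to correct numerically, but blind readings of tumor-free cheeks would show her own background.

For the next cohort, she should obtain CT scans before allocation, register each head automatically to its reflection, and measure the excess tissue on the implanted side. After checking overlays and rescan error, she can enroll above the imaging detection floor and randomize in blocks of CT volume. Ratios then require scans at both ends and baselines well above that error. Lacking CT, she should randomize every mouse on a preset day.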